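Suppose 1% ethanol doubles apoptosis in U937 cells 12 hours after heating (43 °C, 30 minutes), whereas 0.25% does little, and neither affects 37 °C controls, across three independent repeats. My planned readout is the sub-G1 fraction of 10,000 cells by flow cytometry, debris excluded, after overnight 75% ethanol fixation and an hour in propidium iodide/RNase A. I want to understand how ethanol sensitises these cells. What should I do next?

My starting point is what propidium iodide measures here, which is the DNA left in each fixed particle. Apoptotic nucleases cut DNA into small pieces that leak out after ethanol fixation, leaving a cell below G1. The fixative is the same for every sample, so it cannot explain a dependence on the earlier ethanol dose.

Could necrotic cells or fragments give that signal? Freshly necrotic cells generally retain high-molecular-weight DNA and stay near their normal position, while most small fragments fall outside the debris gate. One apoptotic cell can yield several large bodies, and apoptotic G2 cells can hide above the gate, so the exact factor of two is approximate. But if there were no extra apoptosis, ethanol would have to generate enough cell-sized, DNA-poor debris to match the whole heat-induced population. I would then expect a smear rising towards the threshold, with a result very sensitive to gating. That seems unlikely at 12 hours in U937 cells, which readily undergo apoptosis with DNA fragmentation after this sort of heating.

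I would therefore accept that ethanol enhances heat-induced apoptosis and move on to mechanism. At 1%, or about 170 mM, it plausibly adds to protein unfolding and membrane disorder, pushing heat-stressed cells over the mitochondrial death threshold.

Next I would run 0 and 1% ethanol at 37 and 43 °C, sampling at about 2, 4, 8 and 12 hours for mitochondrial potential, cytochrome c release, caspase-9, -8 and -3 activation, and HSP70 induction. I would include z-VAD-fmk and score annexin V/propidium iodide on unfixed cells, to see whether blocking caspases prevents death or merely DNA fragmentation. Earlier cytochrome c release that persists with z-VAD would place ethanol's action upstream of the caspases, and protection by Bcl-2 overexpression would confirm the mitochondrial route. Giving ethanol only during or only after heating would separate greater injury from poorer recovery.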